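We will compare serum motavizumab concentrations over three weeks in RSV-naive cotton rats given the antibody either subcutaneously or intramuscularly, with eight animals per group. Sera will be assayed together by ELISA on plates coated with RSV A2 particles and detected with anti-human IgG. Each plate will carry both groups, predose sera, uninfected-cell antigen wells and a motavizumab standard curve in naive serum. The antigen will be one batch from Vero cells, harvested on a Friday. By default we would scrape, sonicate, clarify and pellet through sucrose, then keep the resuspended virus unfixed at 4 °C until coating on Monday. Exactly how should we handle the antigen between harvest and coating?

Your antigen needs to retain the motavizumab epitope and coat evenly, so each handling step should be judged against those two requirements. Sonication, pelleting and a weekend at 4 °C can all reduce RSV infectivity and encourage the metastable F protein to flip from its prefusion to its postfusion form. That would matter for a prefusion-specific antibody. Motavizumab, however, binds antigenic site II, which is retained in both forms, and the ELISA does not need infectious particles.

Growth in Vero cells yields largely truncated G protein, but your antibody recognises F. Scraping and sonication also release cellular material, some of which will follow the virus through sucrose. Your uninfected-cell wells will reveal binding to it, while predose sera will reveal cross-reaction of the anti-human conjugate with cotton rat serum components. Because the animals are RSV-naive, they should have no antibodies of their own competing for site II. Residual sucrose will be heavily diluted at coating and then washed away.

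Some aggregation or proteolysis could occur over three days, but it should be modest in a cold, partly purified preparation. Any loss of coating activity will also affect standards and samples alike, since you are using one batch, with both groups and a serum-matched curve on every plate. It could slightly reduce sensitivity, but it has no evident way to favour one injection route. Fixation could modify the epitope, and freezing would add another source of aggregation without solving a problem you have.

Go ahead with your default. Scrape, sonicate, clarify and pellet through sucrose on Friday, resuspend in your usual sterile buffer, and keep the virus sealed and unfixed at 4 °C. On Monday, mix it well and coat all plates from one dilution, handling it as live RSV as usual. The weekend hold poses very little risk to your comparison.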